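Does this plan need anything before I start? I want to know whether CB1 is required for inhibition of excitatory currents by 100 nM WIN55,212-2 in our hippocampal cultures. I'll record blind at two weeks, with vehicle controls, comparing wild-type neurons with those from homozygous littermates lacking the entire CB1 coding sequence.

Best answer: Judging a receptor with one powerful agonist can mislead, because a surviving fraction may produce the full effect. Receptor reserve is probably why WIN sometimes acts normally when impaired CB1 scarcely responds to endocannabinoids. Reports on that are mixed, so people studying partial impairment should check with 2-AG and THC.

The masking requires some working receptor, though, and your mutants can't make any. With a complete deletion, the standard agonist comparison is sound.

Run it as written. Record a stable baseline, apply WIN or vehicle, and compare percentage inhibition between genotypes across several independent cultures. Inhibition in wild type that disappears in the knockout shows that CB1 is required. Any drug effect remaining in the knockout must come through another target.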